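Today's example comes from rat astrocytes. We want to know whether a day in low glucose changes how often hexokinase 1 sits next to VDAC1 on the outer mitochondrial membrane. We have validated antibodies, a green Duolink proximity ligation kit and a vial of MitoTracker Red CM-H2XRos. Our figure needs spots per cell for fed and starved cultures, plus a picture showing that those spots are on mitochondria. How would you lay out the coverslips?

Most of you would load the dye, fix, run the assay and read everything from the same cells. But this MitoTracker can reduce the number of spots you detect. Staining both groups alike may not rescue you, because uptake follows membrane potential, which starvation can change.

So seed two sets for each condition, every time you repeat the experiment. The counting set and its antibody-omission controls never see MitoTracker. The other set gets 500 nM for 30 minutes while alive. Fix both and run the assay on them together.

From the dye-free set, project whole-cell z-stacks, apply one threshold based on the controls, and divide spots by nuclei. From the stained set, show overlap in single planes and measure mitochondrial volume per cell. If potential differs, measure content by immunofluorescence instead. If content changes, also report mean dye-free spots divided by mean content.

Can you just correct the stained counts? No, because the evidence is thin and gives no correction factor. To learn your own loss, image stained and unstained coverslips identically in each condition.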